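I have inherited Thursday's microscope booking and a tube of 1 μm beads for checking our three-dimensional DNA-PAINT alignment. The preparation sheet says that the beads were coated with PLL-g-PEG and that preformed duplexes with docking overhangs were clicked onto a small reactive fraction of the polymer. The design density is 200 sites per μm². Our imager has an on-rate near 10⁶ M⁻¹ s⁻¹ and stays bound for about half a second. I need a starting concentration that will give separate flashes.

Can I plan from the design density? I would distrust a nominal figure for streptavidin beads saturated with biotinylated linker and hybridized afterward, where accessible sites can fall about a thousandfold below capacity. Those beads need their events counted and converted through a kinetic simulation.

Mine carry sparse, preformed duplexes clicked onto PLL-g-PEG. There is no saturated linker layer or later hybridization step, and this chemistry can be expected to give roughly its intended count. I'll do the usual calculation without a thousandfold discount.

The surface area is πd², or about 3.1 μm², giving approximately 630 sites. The mean number of imagers bound at once is about N × k_on × c × bound time. To keep that near 0.15, I need c = 0.15/(630 × 10⁶ × 0.5) M, or roughly 500 pM.

I'll start there with 100 ms frames, HILO illumination and the astigmatic lens. A bead should flash about once every three seconds. Evidence on this coating is limited, but the live view will show whether that is about right, and I can dilute if flashes overlap.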